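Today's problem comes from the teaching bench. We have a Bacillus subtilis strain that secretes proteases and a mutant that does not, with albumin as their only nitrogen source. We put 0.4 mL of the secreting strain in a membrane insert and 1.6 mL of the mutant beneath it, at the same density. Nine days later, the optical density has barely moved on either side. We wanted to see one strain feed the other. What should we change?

Swap them. At equal densities, volume sets the mutant fraction, here 1.6/(1.6 + 0.4), or 80%. Only producers pay for protease, while mutants draw off the digested food through the membrane. That is probably why so many mutants can stall both Bacillus strains. Reversing the placement gives 20%, where you should expect both to grow.

Now, findings differ between labs and organisms, and some mixtures catch up with pure producers or even outyield them. So hold one layout fixed, vary the inoculum ratio and albumin concentration, and follow every culture until it plateaus.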